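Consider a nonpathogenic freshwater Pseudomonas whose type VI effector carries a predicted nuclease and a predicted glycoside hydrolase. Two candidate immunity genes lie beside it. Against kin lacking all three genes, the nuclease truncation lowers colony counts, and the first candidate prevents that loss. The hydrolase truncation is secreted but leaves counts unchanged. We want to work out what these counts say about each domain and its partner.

As a bookkeeping model, write the loss in log prey counts as

L = B + k₁s₁(1 − p₁) + k₂s₂(1 − p₂).

Here B is killing by other effectors, k is delivered activity, s is prey susceptibility, and p is 1 with matching immunity and 0 otherwise.

Deleting immunity sets p₂ to zero but cannot make s₂ positive. If kin are intrinsically resistant, the hydrolase term vanishes whatever k₂ and p₂ are. Neither secretion checks nor catalytic mutants recover it. How often this happens is unknown, and direct evidence is scant.

We must therefore change species. Check whether laboratory E. coli is susceptible by expressing the hydrolase in its periplasm, with the secretion domain as a control.

Foreign prey make B large, so delete all the attacker's antibacterial effectors. Confirm that it still secretes Hcp yet kills no more than a secretion-deficient mutant. Then restore the full effector or each secreted truncation.

Measure L against an empty-vector attacker in both species, each carrying neither, either, or both candidates. The gene that alone cancels a truncation's killing is its partner.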